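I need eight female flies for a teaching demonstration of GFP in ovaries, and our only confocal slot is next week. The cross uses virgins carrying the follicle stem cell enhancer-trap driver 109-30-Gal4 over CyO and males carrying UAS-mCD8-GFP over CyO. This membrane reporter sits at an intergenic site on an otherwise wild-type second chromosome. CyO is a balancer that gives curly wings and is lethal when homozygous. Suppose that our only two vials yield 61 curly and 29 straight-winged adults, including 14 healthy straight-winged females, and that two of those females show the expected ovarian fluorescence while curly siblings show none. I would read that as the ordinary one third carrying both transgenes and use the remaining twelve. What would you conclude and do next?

Each parent passes on either its transgene or CyO, giving four equally likely combinations. CyO homozygotes die, so one third of the survivors should have straight wings and carry both transgenes. Among 90 adults that predicts 30, and you have 29, of which about half are female.

Your reading depends most on straight wings identifying the right genotype in the twelve females you have not dissected. It could fail if some CyO carriers looked straight, and Curly is known to be less obvious in flies raised cool or crowded. Those flies would carry only one transgene and stay dark. But appreciable misscoring should swell the straight class above one third, and there is no excess. To conceal it, the true double carriers would have to die in roughly matching numbers. Their health gives no hint of that, and the driver and reporter are different insertions, each heterozygous, with the reporter at an intergenic site on an otherwise normal chromosome. There is little reason to expect a shared recessive defect.

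A nonvirgin mother could also produce straight-winged offspring lacking the reporter, if driver homozygotes survive. However, you used virgins, the ratio shows no surplus, and both sampled females fluoresced. Two positives cannot certify every sister, but they agree with everything else.

Could the signal be autofluorescence or reporter leakage? Ovarian yolk does autofluoresce, but it would do so in the curly siblings too. About half of those siblings also carry the reporter without the driver, so their darkness argues against leakage. The expected pattern appearing only in straight-winged flies is just what Gal4-dependent expression predicts.

Waiting until next week is no real obstacle either, because adult females keep producing follicle cells and the driver remains active in adult ovaries. Twelve flies give you four spares for deaths or torn dissections.

I am very confident that this is the ordinary one third carrying both transgenes. Keep the remaining twelve under your usual conditions for ovary preparations and use them for the demonstration as planned.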